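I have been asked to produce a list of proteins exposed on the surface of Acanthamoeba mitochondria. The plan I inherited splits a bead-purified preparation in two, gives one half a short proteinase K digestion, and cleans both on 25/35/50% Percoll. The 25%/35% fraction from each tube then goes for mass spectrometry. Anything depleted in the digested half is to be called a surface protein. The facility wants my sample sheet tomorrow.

My list only means something if both samples contain the main mitochondrial population, and matching tube positions won't guarantee that. After proteinase K, intact Acanthamoeba mitochondria can drop to 35%/50%, probably because light membranes from other organelles come loose. I could end up comparing mitochondria with leftovers and calling matrix enzymes surface proteins.

I'll therefore take about 2 mL from both interfaces of both tubes by side puncture. Each fraction gets 12 mL of isotonic buffer and a 10-minute spin at 15,000 g. Before submitting anything, I'll blot equal shares for a matrix marker, an intermembrane-space marker and contaminating organelles. The matrix marker will locate the mitochondria, and survival of the intermembrane-space marker will tell me whether the outer membrane kept the enzyme out.

I expect to pair the control's upper fraction with the digest's lower fraction. The shift isn't established across strains, so the blot decides.

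Proteins on any released membranes will also look depleted. I'll label the hits as candidates until their location is confirmed independently.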